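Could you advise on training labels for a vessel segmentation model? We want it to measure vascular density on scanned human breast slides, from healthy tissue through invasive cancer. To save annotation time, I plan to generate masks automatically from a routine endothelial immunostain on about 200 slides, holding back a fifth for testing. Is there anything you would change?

Audit the masks before training. Capillaries in healthy lobules can show CD36 without visible CD31 or von Willebrand factor, whereas invasive cancer vessels are CD31-positive. Routine masks could teach your model that many normal capillaries are background, and test slides labeled the same way would hide the error.

Not every lab sees this pattern, so measure it on a handful of your healthy and cancer slides. Combine CD36, laminin and CD31, with CD31 at ordinary and increased sensitivity. Have an annotator look inside lobules and approve CD36-only profiles that have a laminin coat together with a lumen, red cells in single file or a junction with a CD31-positive vessel. Then see how many approved vessels each CD31 mask captures.

If one captures nearly all, generate every mask with that protocol. If both fall short, try labels built from validated vessels carrying either marker. Set thresholds on controls without primary antibody, remove adipocytes by morphology, and use vimentin to exclude CD31-positive plasma cells. Evaluate stroma within and between lobules separately, and label the full set only once the pilot masks match the annotator's vessels.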